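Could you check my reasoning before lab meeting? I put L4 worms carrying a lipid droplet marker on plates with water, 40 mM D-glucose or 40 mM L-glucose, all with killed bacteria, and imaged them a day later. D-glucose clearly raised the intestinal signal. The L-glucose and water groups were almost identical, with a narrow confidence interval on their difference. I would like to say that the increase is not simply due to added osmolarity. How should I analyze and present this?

Go ahead with that reading. L-glucose misleads as a sole osmotic control when it produces a response too, since that could reflect either osmolarity or activity shared by both glucoses. Separating those requires equimolar sorbitol. Your L-glucose worms, however, received the same added osmolarity and stayed at baseline, so there is no shared response to explain. Plot all three groups, use plates as replicates, and report D-glucose minus L-glucose and L-glucose minus water with confidence intervals. Say that the pattern argues against osmolarity and probably reflects metabolism or stereospecific recognition.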